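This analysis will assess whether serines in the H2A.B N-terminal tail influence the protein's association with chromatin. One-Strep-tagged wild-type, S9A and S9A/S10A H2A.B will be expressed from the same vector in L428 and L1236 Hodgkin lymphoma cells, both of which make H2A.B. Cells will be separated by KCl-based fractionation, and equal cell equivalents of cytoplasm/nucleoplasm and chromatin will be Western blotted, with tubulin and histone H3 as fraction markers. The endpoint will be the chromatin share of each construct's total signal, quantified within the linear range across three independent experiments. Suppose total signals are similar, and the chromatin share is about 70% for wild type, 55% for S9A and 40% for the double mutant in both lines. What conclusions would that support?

Let's follow the protein through everything that touches it, beginning with the tag and vector. A tag can affect deposition, and excess histone can remain soluble, so 70% need not be the endogenous chromatin share. But all three constructs have the same tag and vector, reach similar totals and compete with the same endogenous pool within each line. To manufacture a 30-point gap, we would need a substantial difference in dose, which we don't see, or a peculiar interaction between tag and mutation, which nothing suggests.

Next come lysis, KCl, spins and washes. Salt weakens histone contacts with DNA, and H2A.B nucleosomes are relatively labile, so some protein may leave chromatin during handling even while H3 stays put. Potassium can also precipitate dodecyl sulfate and reduce recovery in gel samples. With matched buffers, though, recovery losses would shift all constructs in the same direction and preserve their order. If the mutants wash off more readily, that is itself a difference in chromatin association.

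Finally, we have the membrane and detection reagent. An antibody against the H2A.B tail could recognise the mutants differently, but that factor cancels when we divide each construct's chromatin signal by its own total. Detecting the tag also excludes endogenous H2A.B, and one or two alanines should barely affect transfer.

With tubulin and H3 separating cleanly, we can conclude that these serines promote H2A.B's association with, or retention on, chromatin in both lines. S9A lowers the share by about 15 percentage points, and S10A lowers it by another 15 in the S9A background. They are not essential, since 40% of the double mutant remains bound. We would need S10A alone to establish its independent contribution, and further evidence to attribute the effect to phosphorylation or to distinguish reduced deposition from weaker retention.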